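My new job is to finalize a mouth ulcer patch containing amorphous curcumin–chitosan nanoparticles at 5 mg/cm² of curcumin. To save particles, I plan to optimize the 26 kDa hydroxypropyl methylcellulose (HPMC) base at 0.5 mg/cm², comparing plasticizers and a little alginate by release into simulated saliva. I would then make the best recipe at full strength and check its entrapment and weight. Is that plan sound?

Screening at low loading is the usual economy, but here it would select a film that fails at full strength, and my final checks would miss it. Release from this HPMC collapses at 5 mg/cm², and even the absolute mass can fall below that of a weaker film. Alginate helps only at low loading, and swapping glycerol for propylene glycol does not restore release. Hydroxypropyl starch does restore it for these particles. I will switch to that matrix and measure release at 5 mg/cm² beside a low-loading control, comparing milligrams as well as percentages.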